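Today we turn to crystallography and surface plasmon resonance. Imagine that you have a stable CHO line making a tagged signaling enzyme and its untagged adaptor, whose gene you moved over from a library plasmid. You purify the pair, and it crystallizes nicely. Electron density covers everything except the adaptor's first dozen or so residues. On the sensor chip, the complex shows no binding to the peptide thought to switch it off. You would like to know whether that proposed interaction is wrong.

It is tempting to call the tail disordered and the interaction a mistake. But would either instrument tell you if the tail had never been made? Crystals and chips both accept whatever you purified, and your tag selected only for the enzyme. A short scrap of library plasmid before the adaptor's start codon can leave a shortened adaptor as the main product, still able to assemble but unable to respond. Initiation farther downstream is a reasonable explanation, though it is unproven and the evidence is slim.

So remove the scrap routinely. Amplify from the true start, adding only a clamp, a restriction site and a Kozak element. Keep residue two, and put no tag on that end. Then look for an early methionine. If it is residue 12, deliberately start another construct there, which removes eleven times 0.11, or about 1.2 kDa. Sequence both, including the promoter and junctions.

Now put the original, cleaned and deleted complexes on a gel that resolves that gap, and repeat the binding series with enzyme alone included. If your original tracks the deletion, check its mass. You can judge the interaction once you know the tail is present.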